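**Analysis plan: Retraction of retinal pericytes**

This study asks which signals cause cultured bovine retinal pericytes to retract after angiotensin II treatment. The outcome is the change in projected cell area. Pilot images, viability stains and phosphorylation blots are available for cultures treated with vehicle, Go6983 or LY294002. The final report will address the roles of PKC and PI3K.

Both drugs reportedly affect L-type calcium channels, an alternative explanation that replication, viability and blots cannot exclude. We will therefore call a kinase required only if an unrelated inhibitor also prevents retraction. Retraction despite verified, sustained kinase suppression will mark the original hit as probably off-target. Unpaired hits will be reported only as drug sensitivity. Activators given alone will assess sufficiency, and separate nifedipine and diltiazem titrations will probe the channel. Channel involvement will remain provisional until supported by knockdown and by reduced calcium entry under the kinase inhibitors.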